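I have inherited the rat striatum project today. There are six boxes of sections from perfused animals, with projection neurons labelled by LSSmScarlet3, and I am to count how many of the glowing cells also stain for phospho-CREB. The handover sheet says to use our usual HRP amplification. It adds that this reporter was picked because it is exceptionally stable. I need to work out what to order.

What will actually touch these sections? Our HRP routine begins with 15 minutes in 0.3% hydrogen peroxide at room temperature, and that can turn LSSmScarlet3 completely dark. Withstanding acid or guanidinium tells me nothing about withstanding peroxide. That step has to go.

I'll order a far-red secondary. Before the primary, I'll do three 5-minute PBS washes and an hour in 5% normal serum with 0.3% Triton X-100.

Should phospho-CREB need tyramide, I'll try it unblocked, with one section lacking the HRP conjugate to reveal endogenous activity. I'll keep development short, because even that buffer contains a little peroxide and I know of no established safe dose. If blocking turns out to be essential, I'll photograph the reporter first and register the images afterwards.

I can't predict the exact loss in our tissue, so spares come first. I'll image identical cells at identical settings before and after everything, beside a buffer-only section, and take the after/before ratio of background-subtracted intensities. The faint neurons must still be countable.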